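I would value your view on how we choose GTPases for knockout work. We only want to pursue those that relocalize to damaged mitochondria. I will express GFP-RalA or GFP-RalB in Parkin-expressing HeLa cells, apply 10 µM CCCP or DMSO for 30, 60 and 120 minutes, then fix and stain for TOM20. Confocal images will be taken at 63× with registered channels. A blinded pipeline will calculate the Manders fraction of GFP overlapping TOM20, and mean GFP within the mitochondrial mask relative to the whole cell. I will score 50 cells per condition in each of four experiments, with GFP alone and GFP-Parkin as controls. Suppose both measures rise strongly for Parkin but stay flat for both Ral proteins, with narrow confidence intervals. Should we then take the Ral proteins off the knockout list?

A strong Parkin response would show that the CCCP worked and that enough TOM20 survived to draw a useful mask, even though Parkin promotes its degradation. Registration, blinding and narrow intervals across four experiments would leave little room for misalignment or noise. With GFP at the amino terminus, the Ral proteins should also keep their carboxy-terminal lipid anchors. I would therefore believe that their share of signal inside the mask had barely changed.

But would relocalized Ral have to be inside that mask? Parkin is a soluble protein that coats the outer mitochondrial membrane, so it lands on the same pixels as TOM20. RalA and RalB are anchored largely in the plasma membrane and endosomal vesicles. They could reach damaged mitochondria while still on those membranes, as vesicles that gather alongside or as compartments that surround a cluster. Your positive control does not test whether you can detect that arrangement.

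Confocal blur would put some signal from a small, tightly docked vesicle into the mask. However, lateral resolution is about a quarter of a micrometer, so much of a larger endosome, or a layer of vesicles, would remain outside. Meanwhile, mitochondria are fragmenting and gathering near the nucleus, which changes their chance overlap with Ral and could offset a small gain at the edges. Both of your measures count GFP in essentially the same pixels, so their agreement offers little protection. Ral could accumulate beside damaged mitochondria while both stayed flat, and you would discard the kind of candidate you want.

I cannot say that this happens, but it is plausible for these proteins, and your existing images can test it. Have the blinded pipeline measure GFP in successive bands out to about two micrometers from the mitochondrial edge. Compare CCCP with DMSO, using regions equally close to the nucleus as a baseline, because endosomes gather there anyway.

Keep both Ral proteins on the list until that analysis is done, and drop them if the surrounding bands are flat too.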